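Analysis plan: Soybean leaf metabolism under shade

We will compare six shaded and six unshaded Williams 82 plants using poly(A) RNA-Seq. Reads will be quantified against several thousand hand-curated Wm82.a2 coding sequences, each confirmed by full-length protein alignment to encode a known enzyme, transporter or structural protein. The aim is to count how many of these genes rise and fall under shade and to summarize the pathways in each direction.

The usual first choice is to normalize counts, test each gene and tally both directions, and that is appropriate here. Such tallies can mislead with the complete Wm82.a2 annotation, where dozens of ribosomal DNA segments are listed as genes and can shift together when residual rRNA differs. Our reference contains only confirmed protein-coding sequences, so those models are not present to collect reads. We will therefore run DESeq2, require adjusted P ≤0.05 and a twofold change, and interpret the lists directly, using the tested genes as the pathway background.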